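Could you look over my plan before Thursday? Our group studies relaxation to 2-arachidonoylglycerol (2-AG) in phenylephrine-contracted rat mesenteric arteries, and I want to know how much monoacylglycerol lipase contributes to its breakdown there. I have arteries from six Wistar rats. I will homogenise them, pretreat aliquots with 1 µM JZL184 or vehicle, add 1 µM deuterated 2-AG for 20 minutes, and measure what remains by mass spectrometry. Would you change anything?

Go ahead with 1 µM JZL184 as planned. That concentration would be a concern in contracted artery segments, where JZL184 above about 300 nM may lower tone by itself and mimic an enhanced response to 2-AG. Your arteries will be homogenised and your readout is remaining substrate, so there is no tone to lose and the usual biochemical concentration is appropriate. Match the solvent across aliquots, and count labelled 2-AG together with its isomer 1-AG. If more survives with JZL184 than with vehicle, that supports a role for the lipase in its breakdown.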